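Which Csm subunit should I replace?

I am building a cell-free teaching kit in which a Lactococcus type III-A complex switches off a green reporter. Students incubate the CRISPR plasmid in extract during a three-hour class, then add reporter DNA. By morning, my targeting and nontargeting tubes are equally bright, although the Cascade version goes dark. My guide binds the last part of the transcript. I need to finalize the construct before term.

Most people would swap subunits or lengthen the incubation, but your proteins may be fine. A head start boosts Cascade yet can cancel Csm repression. First repeat the test with all DNA entering fresh extract at the same moment. Include several guides near the transcript's start, since even active Csm may show nothing at your late site. Subtract extract-only fluorescence from both readings and divide targeting by nontargeting. Keep a construct that repeatedly scores well below one. This behavior is not established across species, so try both timings with that construct before printing instructions.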